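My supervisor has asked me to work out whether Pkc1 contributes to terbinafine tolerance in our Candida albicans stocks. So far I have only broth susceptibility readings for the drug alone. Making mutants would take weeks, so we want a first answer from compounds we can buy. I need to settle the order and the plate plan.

I should use staurosporine for this job. My instinct would be to buy cercosporamide for its selectivity, but with terbinafine it can make Pkc1 look irrelevant when genetics says otherwise. Reportedly, it even lets hypersensitive mutants resist the drug. It works with micafungin, fluconazole and fenpropimorph, and the last two share terbinafine's pathway, so I have to judge compatibility one drug at a time.

My first plate will contain staurosporine alone, doubling from around 5 to 1,000 ng/mL. I want the strongest dose at which cells still reach roughly 90% of normal density. The usual pointers are 37.5 ng/mL for terbinafine and 300–500 ng/mL for fluconazole, a gap wide enough to justify titrating.

The main plate will carry parallel terbinafine gradients, one with that dose and one without. I need some wells where the drug alone costs less than half the growth, since an already clear well cannot get clearer. I will take OD600 at 48 hours and 30°C, remove the blank, and scale each gradient to its own zero-terbinafine well. Then I will compare MIC80s, the first concentrations to cut growth by 80%.

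If they match, I have more to do. Enhancement of micafungin would show that my inhibitor works, though not that it works alongside terbinafine. For that, I will inspect inhibitory concentrations for extra growth and try a hypersensitive strain if I can borrow one. Should the inhibitor rescue it, I must change compounds. I could test cercosporamide this way too, since the case against it rests on little data and nobody has proved inactivation.

A clean negative remains possible. Cdr1 overproducers keep much of their fluconazole resistance when Pkc1 is inhibited, and I do not know whether terbinafine behaves similarly. A positive will justify making mutants, which I need because staurosporine blocks many kinases. Any new medium or species means checking dose and compatibility again.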